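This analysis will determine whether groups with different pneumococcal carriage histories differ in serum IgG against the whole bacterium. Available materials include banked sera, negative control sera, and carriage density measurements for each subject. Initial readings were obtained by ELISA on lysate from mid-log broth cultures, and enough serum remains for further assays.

These readings arise when antibodies induced by bacteria living in nasal aggregates and biofilms bind whatever antigens the coating supplies. Broth-grown cells supply a different protein mixture, which can weaken signals and pull comparisons toward no difference.

Every serum will therefore be assayed against both 24-hour biofilm lysate and mid-log lysate from one wild-type strain. Strong biofilm formation will first be confirmed with crystal violet, because poor formers offer little advantage. The preparations will be lysed identically, coated at 2 µg/mL, and read at an unsaturated serum dilution. Negative controls must remain low on each.

Groups will be compared separately on each coating, with carriage density examined as an alternative explanation. Each subject's ratio will be calculated as R = (biofilm reading − its background) / (broth reading − its background) and flagged when the denominator approaches zero. No null conclusion will rest on broth lysate alone.

Because prior evidence is slight, the gap will be measured directly and no conversion factor applied. Findings will not be extended to vaccination, invasive disease, or individual antigens.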